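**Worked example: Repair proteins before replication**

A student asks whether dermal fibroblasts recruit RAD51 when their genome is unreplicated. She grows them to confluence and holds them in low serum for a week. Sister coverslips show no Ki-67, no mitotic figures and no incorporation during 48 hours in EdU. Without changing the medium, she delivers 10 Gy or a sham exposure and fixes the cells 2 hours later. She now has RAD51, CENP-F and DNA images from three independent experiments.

A marker read after fixation describes a cell's phase at that moment. In proliferating cultures this creates an ambiguity, because cells damaged in G2 or mitosis may divide and be counted as G1. Resolving it requires a companion culture in which mitosis is blocked for the whole interval. The student's monolayers, however, have been shown to be nondividing, and nothing was done to restart them. Their state at fixation is also their state at exposure, and the ordinary two-group design is sufficient.

She should select about 200 CENP-F-negative, 2N nuclei per condition in each experiment and apply the same focus criterion to all of them. The induced response is the percentage positive after irradiation minus the percentage positive in the sham. An irradiated growing culture makes a useful staining control, since its S/G2 cells should show foci even if her resting cells show none.

Any reproducible increase can be assigned to cells damaged in G0/G1. The conclusion concerns recruitment in quiescent fibroblasts and need not extend to cycling ones.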